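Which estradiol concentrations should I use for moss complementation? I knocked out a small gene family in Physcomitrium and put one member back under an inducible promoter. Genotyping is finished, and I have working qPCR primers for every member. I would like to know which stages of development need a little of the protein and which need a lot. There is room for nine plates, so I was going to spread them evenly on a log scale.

Spend most of those plates below 1 nM. Use 0, 0.02, 0.07, 0.2, 0.4, 0.6, 0.9 and 5 nM, and give the last one 1 µM.

An XVE/LexA line can already look almost normal at 1 nM, and distinct stages can lie just a factor of two apart. Even spacing over many orders of magnitude could leave you with mutants, rescued plants and little in between. These low values trace back to one construct in one lab, so shift the series in twofold steps if your transitions land elsewhere.

Keep the ninth plate, because some lines only reach full induction around 1 µM. Without it you cannot claim saturation or failed complementation. If it beats 5 nM for expression or rescue, fill in the interval from 1 nM to 1 µM next.

Get your ranking from the microscope by recording the first dose that permits each stage. Visibly different colonies can give indistinguishable qPCR readings near the detection limit. Your primers are best used to calculate transgene abundance divided by total wild-type family abundance, which may stay well under one even at saturation.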